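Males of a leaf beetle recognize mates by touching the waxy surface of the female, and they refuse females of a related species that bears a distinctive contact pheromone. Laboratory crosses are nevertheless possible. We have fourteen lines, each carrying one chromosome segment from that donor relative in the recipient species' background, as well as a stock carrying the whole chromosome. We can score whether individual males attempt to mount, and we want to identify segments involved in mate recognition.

Suppose a male mounts with probability p = v × f(s − d). Here v is his line's vigor, d is the female's total deterrence, s is the segment's effect on his response to her, and f rises from a flat floor at zero toward one.

If donor females carry several deterrents, d is far larger than any single s. Influential and irrelevant segments then both give zero, so offering the two pure species reveals little. A female with weaker donor cues, such as an F1 hybrid, can put males on the rising part of the curve.

Carrying a segment may also lower v, making ordinary lines differ from segment-free males. Within a line, however, v multiplies the responses to both targets and cannot reverse their order. These two points give the procedure.

1. Pilot donor, F1 and recipient females with segment-free males and a few lines. Choose an intermediate that bears the donor cue and is sometimes mounted but clearly disfavored. If donor females already draw appreciable interest, simply use them.

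2. Confirm that whole-chromosome males reverse the ranking, showing that the substitute still measures the species difference.

3. Divide each line equally between intermediate and recipient females. Allow roughly 80 males per target to detect a gap of 25 to 30 percentage points.

4. Fix the scoring rule beforehand, such as attempts in at least three of 30 minutes, checking that it suits beetles.

5. Calculate D = fraction responding to intermediates − fraction responding to recipients. Apply Fisher's exact test within lines and Holm correction across them. Seek positive D, with the other lines as the reference.

6. Retest hits on recipient females coated with donor pheromone or solvent alone.

Support for this design is limited and comes from flies, so the pilot matters. A negative line does not exclude its region, particularly if a remaining recipient copy masks recessive donor alleles.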